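# Counting bound metal in peptide aggregates with ASAXS

## A homogeneous sphere overcounts bound ions

Anomalous small-angle X-ray scattering (ASAXS) counts metal ions in particles by varying the X-ray energy near the metal's absorption edge. When a short lanthanide-binding peptide aggregates in excess metal salt, here terbium chloride, fitting the data with a homogeneous peptide–metal sphere gives roughly ten times too many ions per peptide. This happens even after subtracting a salt blank of similar concentration, so the fitted ratio cannot be read as a binding stoichiometry.

Resonant scattering reports where an element is concentrated, whether or not it is bound. A salt blank removes the bulk solution's scattering but leaves any enrichment inside the particles. A model with only one metal-containing component must assign all of that metal to the peptide.

The likely reason for the overcount is that unbound salt accumulates in the aggregates. Alternatively, the homogeneous fit may misjudge peptide content through errors in contrast or hydration, which an extra fitted phase could simply absorb.

## Give the salt its own phase

Model the sphere with three components: a peptide–lanthanide complex, a peptide-free lanthanide chloride phase and water. Fit the nonresonant, cross and resonant scattering terms together. Vary the ions per peptide in the complex, the density and volume fraction of both solute phases, and the particle concentration and size distribution.

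Take the stoichiometry from the peptide phase alone. Because the phases' fitted contributions can trade off, report it as a model-based estimate.

This model brings the ratio down to about two, which includes ions held outside the peptide's single binding pocket. For terbium–lutetium mixtures, it agrees with chemical analysis of washed aggregates. Conditions that work are 800 μM peptide at pH 6 with 3.2–8 mM total lanthanide, as terbium, lutetium or an equimolar mixture.

## Other peptides and conditions

The approach is known to work for one peptide, and it isn't established for other peptides, metals, anions, aggregate shapes or samples without excess metal. In those cases, split one preparation and compare the homogeneous fit's ratio with that of a briefly washed pellet, measuring metal by optical emission spectroscopy (ICP-OES) and peptide by ultraviolet absorbance. A much higher fitted ratio suggests that the fit overcounts firmly bound metal, while agreement means the simpler model is adequate for that count.

By default, when peptide aggregates form in excess lanthanide salt, include the separate salt phase and report only the peptide phase's ratio.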